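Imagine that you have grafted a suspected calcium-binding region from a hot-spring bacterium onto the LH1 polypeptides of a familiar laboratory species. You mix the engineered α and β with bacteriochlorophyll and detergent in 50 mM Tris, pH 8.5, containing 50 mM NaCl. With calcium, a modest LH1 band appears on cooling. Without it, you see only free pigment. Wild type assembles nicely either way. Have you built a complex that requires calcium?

You cannot tell yet. Ionic strength is half the sum of each ion's molarity times its charge squared, and yours is 0.065 M. That can abolish weak calcium-free assembly while leaving wild type untouched. Phosphate buffer would raise it further and precipitate calcium. So leave out the NaCl, bringing the buffer to about 0.015 M, and repeat with and without 5 mM CaCl₂. If both assemble, calcium is dispensable, however much it helps. Otherwise, say only that calcium-free assembly went undetected there. Evidence for this salt sensitivity is thin, so add salt back gradually to find your own limit.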